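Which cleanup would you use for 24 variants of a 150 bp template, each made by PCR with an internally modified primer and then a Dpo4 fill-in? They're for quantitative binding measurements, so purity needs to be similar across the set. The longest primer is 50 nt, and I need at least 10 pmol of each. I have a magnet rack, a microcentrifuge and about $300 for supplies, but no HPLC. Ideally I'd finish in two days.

I'd use Exonuclease I followed by silica spin columns. Columns alone remove a 50 nt primer inconsistently, but digesting it first makes the cleanup reproducible. Three columns per variant plus the enzyme should just fit your $300 with an inexpensive kit, and the work fits into two days.

1. Run 200 µl of PCR per variant from a common master mix. Ten pmol is about 1 µg, so aim for at least 3 µg to allow for losses. Check a little on a gel now, because primer dimers will survive both the exonuclease and the column.
2. Column-purify to remove the PCR polymerase, then do the Dpo4 fill-in in 50 to 100 µl.
3. Column-purify again straight after the fill-in to remove Dpo4 and dNTPs. Dpo4 stays active at 37 °C and can turn leftover primers into dimers during the digestion, and brief heating won't inactivate it. The risk probably varies with the primers, so skip this column only if denaturing PAGE with SYBR Gold shows no primer in any variant before fill-in.
4. Add Exonuclease I buffer to 1X and 20 units of enzyme, and incubate at 37 °C for 30 minutes. Go straight into binding buffer, since heat inactivation could partly melt such a short duplex.
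5. Purify on fresh columns, washing twice and spinning dry to remove salt and ethanol. Elute in 25 µl of 10 mM Tris, pH 8, into low-binding tubes.
6. On day two, quantify with a dsDNA dye assay and run equal amounts on 8 to 10% native and denaturing PAGE with a sensitive stain. Include a primer lane and a sample from before fill-in, so you can spot leftover primer, new dimers and unfinished strands. You need at least 40 ng/µl in that volume.

SPRI beads are a good substitute if you already have them and your rack takes strips or plates. Use 1.8X, keep the exonuclease step and the cleanup before it, and test recovery first, as 150 bp is near the size where losses begin. Native PAGE purification is better if you see dimers or side products that a higher annealing temperature won't fix, or need to remove plasmid template, but expect to lose about half and to need another day.

Whichever you use, treat all 24 alike, and prepare one variant twice to see how much the preparation itself shifts your binding measurement.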